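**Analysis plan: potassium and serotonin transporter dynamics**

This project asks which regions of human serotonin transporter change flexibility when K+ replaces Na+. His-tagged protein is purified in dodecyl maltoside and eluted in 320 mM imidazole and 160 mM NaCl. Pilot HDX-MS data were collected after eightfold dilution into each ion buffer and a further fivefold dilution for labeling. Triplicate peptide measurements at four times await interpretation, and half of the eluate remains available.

Ion effects will be assigned only from imidazole-free samples. Equal carryover need not cancel, because imidazole can increase this transporter's exchange in K+ with little effect in Na+.

The pilot contained 40 mM imidazole and 20 mM eluate-derived sodium at equilibration, falling to 8 mM and 4 mM at labeling. We will dialyze the remaining protein into each buffer, maintain detergent and lipids, and confirm ligand binding. Both ion states will then be labeled in independent triplicates, with and without imidazole at pilot concentrations and matched pH.

For each peptide and time, ΔD will be K+ uptake minus Na+ uptake. Bias will be ΔD with imidazole minus ΔD without it, with standard error √Σ(s²/3) over the four conditions' standard deviations. We will seek differences exceeding replicate error at consecutive times.

TM1b, TM5 with extracellular loop 3, TM10, and TM12 with the C-terminal helix warrant particular attention. Evidence is limited, and real effects can overlap with artifacts, so location alone will decide nothing. Increases abolished by dialysis and recovered by add-back will be classified as imidazole-dependent.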